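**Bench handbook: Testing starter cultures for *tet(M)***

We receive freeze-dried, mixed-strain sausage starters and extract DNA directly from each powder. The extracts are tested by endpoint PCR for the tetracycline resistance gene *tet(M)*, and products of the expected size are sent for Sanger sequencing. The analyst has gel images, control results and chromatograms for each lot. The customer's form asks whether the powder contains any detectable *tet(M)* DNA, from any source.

1. **Read the question on the form.** Bands mislead when they are used to claim that a particular isolate carries a gene, because stray template can amplify even after several restreaks. Such claims need copies per genome or a genome sequence. This customer asks about any DNA in the powder, so a trace is a true positive and ordinary PCR is appropriate.
2. **Check the extraction blank and no-template control.** Both must be negative, because DNA introduced in our laboratory says nothing about the lot.
3. **Check the positive control and a spiked portion of extract.** Both must amplify, because failed reagents or inhibitors could hide the target.
4. **Compare the trimmed read with the reference.** A match excludes an unrelated product of similar size.
5. **Report "*tet(M)* DNA detected" for a matching band, even a faint one.** With valid controls and no band, report "not detected" and give the detection limit. Neither statement assigns the gene to a strain, so no copy-number measurement is needed.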